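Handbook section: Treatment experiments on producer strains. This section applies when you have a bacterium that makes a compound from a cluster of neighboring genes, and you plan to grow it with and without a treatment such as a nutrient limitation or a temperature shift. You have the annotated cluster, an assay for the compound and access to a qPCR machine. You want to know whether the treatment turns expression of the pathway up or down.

1. List the genes and their roles, and design an amplicon inside each. Even within one operon, genes can rise, fall or hold steady under the same treatment, so a lone target can mislead.
2. Sample replicate treated and control cultures through onset and recovery, at the same hour daily, because genes may respond on different days.
3. Measure product per cell and a stress indicator in those samples, to see which transcripts track output. Allow about a day's lag.
4. Keep genes separate, since averaging cancels opposing responses. With near-perfect efficiency, ΔCq is target Cq minus mean reference Cq, and log2 fold change is control ΔCq minus treated ΔCq.
5. Fit ΔCq against gene, treatment, time and their interactions, with culture and RNA sample as random effects. Interactions containing both gene and treatment test disagreement, which comparing separate p-values cannot do.
6. Claim a pathway response only if the genes agree. A result from one gene, especially a null, describes that gene alone.

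How often genes disagree is poorly known, so check your own strain and treatment before adopting a single marker.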